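When you use 1-octyne to divide nitrification between ammonia-oxidizing archaea (AOA) and bacteria (AOB), the standard dose can leave AOB active. In two-week, ammonium-amended slurries of shallow agricultural stream sediment, substantial nitrate forms and bacterial amoA genes multiply under 4 µM octyne, even when it is replenished. Assigning that nitrate to AOA overstates their share.

Partly inhibited AOB probably make most of it, although complete ammonia oxidizers (comammox), which standard amoA primers miss, could also contribute. Heterotrophic nitrification is not responsible, because acetylene stops nitrate production. Why octyne falls short is unknown; sorption to sediment and community composition are possibilities.

In deeper sediment from the same stream, the same dose nearly abolishes nitrate production. Where that happens against an active control, the usual conclusion that AOA contribute little stands. A depth trend in octyne-resistant activity, however, does not by itself show a trend in the archaeal share.

Expect incomplete inhibition in such shallow stream slurries. It is not established for other sediments, short assays, or soils and cultures, where octyne has a record of working, so build the following controls into your incubations.

For each sediment and depth, run ammonium-amended treatments with no inhibitor, 4 µM octyne or 6 µM acetylene, plus a no-ammonium control. Base rates on nitrate plus any accumulated nitrite, because ammonium loss understates nitrification in these slurries by up to about threefold. Quantify bacterial and archaeal amoA by qPCR at the start and end. Do not infer activity from abundance: AOA in these sediments start about ten times as abundant as AOB by gene count, yet probably contribute little. They also increase even when acetylene blocks nitrification.

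If AOB multiply only without octyne, the usual subtraction is reasonable, though it leaves comammox unresolved. If they multiply in neither treatment, the check is uninformative, so incubate longer. If they multiply and nitrate forms under octyne, inhibition is incomplete. A dose series is then the first thing to try, although it is not established that more octyne will stop AOB while sparing AOA.

Without growth, and with AOA unaffected, the octyne-to-control rate ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. R alone is therefore only an upper bound on a. Measure bacterial amoA growth alongside nitrate, and report "octyne-resistant nitrification" unless you have shown that octyne stopped AOB in that sediment.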